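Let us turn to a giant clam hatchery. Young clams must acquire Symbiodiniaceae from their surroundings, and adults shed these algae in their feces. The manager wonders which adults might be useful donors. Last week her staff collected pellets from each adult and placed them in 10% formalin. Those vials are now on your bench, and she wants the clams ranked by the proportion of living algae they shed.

You might reason that everything in the vials is dead, leaving you to judge which cells look whole. But a cell can die inside a clam and emerge looking whole, so that ranking could mislead her.

Here is the useful fact. These algae, when fixed alive in 10% formalin, are reported to keep trypan blue out during a brief exposure. Cells that died before fixation let it in. So disperse and filter the pellets, add two parts 0.4% trypan blue to three parts suspension, and wait five minutes. Count golden-brown and blue symbionts in a hemocytometer, and rank the clams by brown divided by the total.

How far should you trust this? It has had little testing, so fix some healthy clam symbionts and some you have killed with heat, store them similarly, and see that they come out brown and blue. Do not assume it works for the hatchery's other algae or with another preservative. And if the manager asks whether the cells will multiply, ask her for fresh pellets.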